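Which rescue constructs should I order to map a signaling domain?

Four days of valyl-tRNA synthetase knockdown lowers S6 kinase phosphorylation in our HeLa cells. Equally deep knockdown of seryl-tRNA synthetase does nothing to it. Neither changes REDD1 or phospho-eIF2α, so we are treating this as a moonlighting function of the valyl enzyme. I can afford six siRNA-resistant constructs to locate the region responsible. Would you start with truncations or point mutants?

Hold the order until you have measured protein synthesis, or you may just map the regions needed to charge tRNA. Your markers measure no rate, and after days of depletion they can stay flat with around 70% of synthesis gone. The seryl control cannot settle this, because equally deep knockdowns can affect translation very differently. Little is known about which enzymes behave which way, so test both.

On day four, give a two-hour [³⁵S]methionine/cysteine pulse in complete medium with serum. Count acid-precipitable label per cell. Subtract a blank pretreated for 30 minutes with 100 µM cycloheximide, then divide each knockdown by the blank-subtracted non-targeting value.

Should the valyl knockdown show a deficit, treat control cells for all four days with cycloheximide doses spanning it, renewing drug and medium daily. Repeat with lactimidomycin. Report phospho-S6 kinase, total S6 kinase and their ratio.

If matched inhibition mimics the knockdown, there may be no separate signaling domain to find. If it does not, mapping becomes more reasonable, though selective loss of a regulator could still explain your result.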